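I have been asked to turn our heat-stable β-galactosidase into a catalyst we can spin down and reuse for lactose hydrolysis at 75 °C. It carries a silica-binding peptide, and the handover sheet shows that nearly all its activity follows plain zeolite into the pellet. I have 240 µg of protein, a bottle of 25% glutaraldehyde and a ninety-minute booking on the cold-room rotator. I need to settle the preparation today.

My instinct is to spare the enzyme by using 0.5% glutaraldehyde. But what would it be linked to? Plain zeolite has no amines, and the peptide can let go. I need the proteins joined to one another in a network, and sparse coverage, cold and pH 6 probably all slow that down. Being gentle could cost me roughly half the activity I might have secured. Too little crosslinking is my bigger risk, so with only one attempt I would choose 10%.

I have enough protein for four tubes, which I will assign to 0%, 0.5%, 3% and 10%.

1. In each tube I will bind 60 µg of enzyme to 15 mg of zeolite, wash with 50 mM phosphate at pH 6, and measure starting activity.
2. Each pellet needs 300 µL of solution. Stock volume is 300 µL × target percentage ÷ 25, giving 0, 6, 36 and 120 µL. I will make up the balance with buffer in the hood.
3. I will rotate the tubes for 1.5 hours at 4 °C and wash each three times with 1.5 mL of buffer.
4. Since buffer does not dislodge the peptide, I will test aliquots with 1 M betaine, pH 6, in three five-minute rounds at room temperature. The 0% sample must release enzyme for this test to count.
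5. I will assay every eluate and pellet. Active eluates will mean I need more linking, whereas a shortfall in their combined activity will point to damage or hindered diffusion.
6. I will run repeated lactose reactions, keeping the 0% sample because it could lead in the early cycles.

I will adopt the lowest dose that stops elution and preserves activity. The case for 10% rests on few enzymes, so I cannot call it optimal. I also expect clumps tens of micrometres across, which should pellet easily but might slow lactose entry.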